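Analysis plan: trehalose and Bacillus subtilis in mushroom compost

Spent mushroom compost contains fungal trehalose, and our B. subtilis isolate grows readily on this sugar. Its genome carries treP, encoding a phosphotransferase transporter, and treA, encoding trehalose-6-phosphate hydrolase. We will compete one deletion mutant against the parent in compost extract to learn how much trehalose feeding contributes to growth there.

We will delete treA in frame, after checking for substitute hydrolases. Removing treP could conceal the benefit if another transporter supplies TreA. That possibility is borrowed from limited E. coli evidence, so washed mutant cells will be followed on trehalose alone for 72 hours, with parent and carbon-free controls.

Sensitivity will be scored separately as the mutant's growth-curve area in broth with trehalose divided by that without. Values reliably below one will trigger a search for a harmless dose that still helps the parent. Failing that, we will attribute the competitive loss jointly to nutrition and inhibition.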